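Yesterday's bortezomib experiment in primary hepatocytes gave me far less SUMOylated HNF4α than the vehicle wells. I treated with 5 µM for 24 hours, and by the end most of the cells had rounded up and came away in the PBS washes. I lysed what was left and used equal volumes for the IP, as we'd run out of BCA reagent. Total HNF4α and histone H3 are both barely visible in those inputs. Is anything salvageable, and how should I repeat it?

The SUMO comparison isn't salvageable. The treatment almost certainly killed the cells, and the missing H3 shows that far less material entered the IP. Normalising won't rescue it, because the survivors aren't representative. Keep the vehicle lysate for optimising the IP.

For the repeat, I'd do the following:

- Pilot 20 nM, 100 nM and 1 µM for 2, 4 and 6 hours with matched DMSO. My bet is 100 nM for 4 to 6 hours.
- Choose the mildest condition that accumulates ubiquitin conjugates while leaving the monolayer intact and PARP uncleaved. If all are toxic, try 10 µM MG132 for 4 hours.
- Use collagen-coated wells and wash once, gently. Lyse in 1% SDS with fresh 20 mM NEM, heat and sonicate, then dilute tenfold into Triton buffer with NEM.
- Use equal protein, around 0.5 to 1 mg per IP. If the BCA hasn't arrived, match inputs on a Coomassie gel, since SDS upsets a standard Bradford.
- Quantify SUMOylated HNF4α relative to total HNF4α in the same IP, with H3 checked in the inputs.

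Treat at the same time after plating in every replicate, ideally within a day or two, because HNF4α declines as hepatocytes dedifferentiate.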